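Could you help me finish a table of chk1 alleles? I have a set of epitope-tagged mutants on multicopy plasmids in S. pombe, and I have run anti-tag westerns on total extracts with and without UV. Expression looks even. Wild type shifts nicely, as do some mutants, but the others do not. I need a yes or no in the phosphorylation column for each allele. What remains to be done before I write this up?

Enter yes for the clear induced shifts and leave the others open. With multicopy expression, only a small share of Chk1 shifts, so a partly impaired mutant can look negative beside a perfectly good wild-type lane. Those alleles need immunoprecipitation followed by phospho-specific detection.

1. Grow each alongside wild type, S345A and empty vector. Leave half untreated. Give the rest 100 J/m² on filters and return them to medium for a period that yields a strong wild-type response.
2. Break the cells with beads in cold buffer containing 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors. Remove debris with a slow spin.
3. Take a full 10 mg of protein in 500 µL and rotate it with mouse anti-tag antibody for an hour at 4°C. Set the antibody amount by checking Chk1 depletion. Add 50 µL of protein A beads and continue for another hour.
4. Wash three times with the same buffer, and boil for five minutes in 120 µL of 2× Laemmli.
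5. Load 55 µL on each of two 8% gels. Use an antibody to S. pombe Chk1 phospho-S345 on one blot and rabbit anti-tag on the other.

A reproducible UV-induced phospho-band earns a yes even if it is barely visible. Without one, enter "no detectable S345 phosphorylation" only when you recovered about as much mutant as wild type, wild type responded, and S345A and vector gave no phospho-signal. Low recovery means unresolved. Other sites remain untested.

Support for this procedure is narrow and its gain in sensitivity is unmeasured, so check your entries against UV survival or checkpoint delay. A functional negative should make you question sensitivity. Function cannot fill the column for you, though, and an allele that works in multiple copies may fail when integrated.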